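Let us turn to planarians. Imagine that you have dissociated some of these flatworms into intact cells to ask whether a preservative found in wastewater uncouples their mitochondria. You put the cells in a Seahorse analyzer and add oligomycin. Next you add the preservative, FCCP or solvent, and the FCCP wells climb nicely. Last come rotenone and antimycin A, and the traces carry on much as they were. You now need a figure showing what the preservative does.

Ordinarily you would subtract the last reading as non-mitochondrial oxygen consumption, but that works only if the inhibitors have actually stopped the mitochondria. Here you have no sign that they did. Subtract anyway, and basal respiration becomes tiny or negative, wrecking any ratio built on it. A flat trace simply leaves the mitochondrial share unknown.

One laboratory has seen such insensitivity in intact Echinococcus germinal layer cells, and its cause is unknown. We cannot assume that planarians share it. So try your stocks on mammalian cells, and compare inhibitors with vehicle on the worm cells. If you now get a clear lower plateau, subtract as usual.

If you still get nothing, let each well be its own reference. Take the rate after the preservative, subtract the rate immediately before it, and divide by that earlier rate. Make sure the earlier rate sits comfortably above cell-free wells. Plot this fraction beside solvent and FCCP. Then stain with TMRE, because a real uncoupler should lower membrane potential as well as raise oxygen consumption.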